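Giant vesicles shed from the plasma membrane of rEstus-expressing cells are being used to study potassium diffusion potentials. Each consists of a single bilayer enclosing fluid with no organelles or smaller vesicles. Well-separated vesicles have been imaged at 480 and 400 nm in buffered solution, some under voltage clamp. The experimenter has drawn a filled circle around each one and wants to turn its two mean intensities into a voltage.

The light within a circle is the sum of surface sensor fluorescence P, enclosed sensor fluorescence E, and background. Removing background gives

R = (P480 + E480)/(P400 + E400).

In intact cells, sensor in internal compartments can add substantially to E400 while barely showing at 480 nm. Filled regions then read too depolarized, and measurement has to be confined to the rim.

These vesicles enclose no membranes, however, and the sensor is a membrane protein. Both E terms vanish, leaving R = P480/P400. Sensor light near the center of a circle comes from the top and bottom of the same bilayer, at the same voltage. Averaging divides both channels by the same area, which cancels.

The filled circles are therefore suitable. Once photoswitching has settled, subtract each channel's background and divide the means. Fit the clamped vesicles, measured with the same optics and external pH, to R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Solving for voltage yields V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], which applies to every vesicle whose ratio lies comfortably between the two limits.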